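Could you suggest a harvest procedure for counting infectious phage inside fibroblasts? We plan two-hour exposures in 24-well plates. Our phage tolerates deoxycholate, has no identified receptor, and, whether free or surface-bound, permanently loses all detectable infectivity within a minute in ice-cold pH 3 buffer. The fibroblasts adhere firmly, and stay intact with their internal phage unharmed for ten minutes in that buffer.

Since you'll break open whole cells, anything active on their exterior would be read as having entered. That requires outside particles to survive your preparation. Polysialic acid-binding phage can do so, outlasting acid that harms the cells, which is why it calls for displacement with soluble receptor and subtraction of an unlysed titer.

In your system the cells outlast the phage. A particle killed on the surface makes no plaque, even if it stays attached, so an ordinary acid wash will serve. Rinse off the medium, give five minutes at pH 3 on ice, and neutralize with PBS washes. Then lyse in deoxycholate and titer.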